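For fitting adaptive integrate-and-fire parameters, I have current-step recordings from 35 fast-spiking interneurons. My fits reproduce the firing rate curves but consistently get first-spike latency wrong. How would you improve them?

Your loss probably needs an explicit latency term, because rate curves barely constrain onset. Fix capacitance and leak from subthreshold steps, start each simulation at the measured baseline voltage, then fit latency, early intervals and rate together for each cell. Scale errors by trial variability so that near-rheobase sweeps don't dominate.

If the error persists, plot it against current. A constant offset suggests misaligned step onset or spike detection. Errors at strong steps point to the membrane time constant or bridge balance. If real cells fire much later near rheobase, especially after a slow ramp, add a slowly inactivating Kv1-like potassium current, which is common in fast-spiking cells. If they fire earlier, try stronger subthreshold adaptation or a moving threshold.

Validate on held-out amplitudes before keeping any extra parameters.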